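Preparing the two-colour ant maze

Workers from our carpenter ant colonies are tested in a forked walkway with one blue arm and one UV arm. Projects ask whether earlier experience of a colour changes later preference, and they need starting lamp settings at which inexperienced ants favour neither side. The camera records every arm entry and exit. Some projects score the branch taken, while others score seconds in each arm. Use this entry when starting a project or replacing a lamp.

1. Write down your score and trial length, and calibrate with exactly those. This matters most. Simply equalising time can mislead, because time is approximately the proportion entering multiplied by the mean visit length. A lamp that keeps ants longer gets turned down until fewer choose it first. The totals then balance only over the window used, however well they replicate.

2. Run each lamp alone and record what proportion of entering ants come back out. Different proportions warn that branch choice and time will need different settings. Do not substitute approach speed, which need not predict a choice between lamps.

3. Run both lamps at five or so intensity ratios, alternating sides and replacing the floor lining to remove trails. Calculate the proportion taking UV first and (tUV − tB)/(tUV + tB), where t is time in the arm. Fit each against log ratio. Use the 0.5 point for branch choice or the zero point for time, because balancing one does not guarantee the other.

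4. Test unused ants at that ratio. Require the confidence interval for your score to lie inside limits set in advance, since a nonsignificant preference may only reflect a small sample.

5. Inspect first choices separately, and graph the proportion of ants in each arm at every second. If one colour leads and the other overtakes it, the total conceals two opposing biases.

6. When the scores disagree, choose other colours or replace the 50:50 expectation with measured control choices and time courses. Further dimming will probably just move the bias from one score to the other.

7. In training projects, expose controls to the same lights for the same durations, because exposure can change preference without any reward or punishment.

This reasoning comes from confined walking honey bees, where UV holds animals longer, and the mechanism is not proven. Steps 2 and 5 will tell you whether the pattern applies to your ants.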